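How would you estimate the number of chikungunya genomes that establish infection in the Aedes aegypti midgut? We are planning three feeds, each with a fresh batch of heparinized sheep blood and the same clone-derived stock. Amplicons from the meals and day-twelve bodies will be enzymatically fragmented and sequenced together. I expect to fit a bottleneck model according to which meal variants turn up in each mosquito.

The biggest risk is your list of input variants. In this system, one meal batch can give roughly three to five times as many calls as another, mainly through low-frequency G>U, despite enzymatic fragmentation. The bodies lack this excess. Your model would read those calls as variants that failed to get through, pushing it toward too narrow a bottleneck.

Before fitting, equalize depth across meals and bodies. For each of the twelve substitution types, divide the reads supporting that change by the total coverage at positions with the original base. G>U will appear as G>T in your files. Plot the samples side by side, and keep the meals unfiltered if G>U is similarly low in all of them.

For a batch with a G>U spike, the workarounds are still experimental. Try an unaffected sister batch first, or the stock if its profile passes. Otherwise, exclude G>U within the affected frequency range from meals and bodies, accepting that real variants go too. Then fit both versions, and base your conclusion on what they agree about.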